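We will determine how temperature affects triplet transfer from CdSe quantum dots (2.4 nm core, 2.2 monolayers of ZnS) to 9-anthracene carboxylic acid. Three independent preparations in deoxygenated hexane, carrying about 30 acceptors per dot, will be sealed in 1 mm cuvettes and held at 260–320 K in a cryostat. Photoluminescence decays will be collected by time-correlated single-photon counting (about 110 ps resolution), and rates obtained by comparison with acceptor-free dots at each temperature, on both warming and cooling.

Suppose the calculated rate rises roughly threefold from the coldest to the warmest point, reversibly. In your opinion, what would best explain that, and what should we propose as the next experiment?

A threefold rise between 260 and 320 K corresponds to an apparent activation energy of roughly 0.13 eV.

Early emission could escape detection if transfer took around 100 ps. However, roughly 0.7 nm of ZnS greatly weakens coupling, making nanoseconds or longer likely even with 30 acceptors. The resolution should suffice.

The exciton could instead enter a trap or transfer a single charge. Acceptor-free dots account for intrinsic thermal quenching, the shell limits ligand-induced trapping, and reversibility argues against degradation. Still, emission reports only the exciton's disappearance, leaving the product unidentified. Any triplet formed, at about 1.8 eV, lies roughly 0.6 eV below the exciton and should not return.

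Acceptor coverage could also change reversibly, but it would need to triple on warming. Carboxylate binding is strong in hexane, and warming should, if anything, favour desorption.

The best explanation is thermally activated transfer, plausibly through a slightly uphill charge-transfer intermediate that rapidly becomes the triplet, although direct exchange with a reorganisation barrier remains possible. The next experiment should be temperature-dependent transient absorption, comparing dot bleach recovery with triplet growth near 430 nm and looking for radical ions. Matching kinetics and yields would confirm triplet transfer, though a short-lived intermediate might never accumulate visibly.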